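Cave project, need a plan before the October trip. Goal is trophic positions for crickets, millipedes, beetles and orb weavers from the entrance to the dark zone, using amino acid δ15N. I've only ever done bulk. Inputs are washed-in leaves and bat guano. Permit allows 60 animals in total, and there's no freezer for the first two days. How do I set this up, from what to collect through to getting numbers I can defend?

I'd take five animals per group in each of three zones (entrance, twilight and dark), keeping to one species and size class per group. Orb weavers will probably be missing from the dark zone, so reassign those slots. Also collect three to five samples each of leaves and guano wherever they occur, keeping fresh and aged material separate, and ask whether flying prey count against the permit.

Book the lab now, and have them do the hydrolysis and derivatisation. They typically want 2 to 5 mg of dry animal tissue and 10 to 30 mg of litter or guano. Ask for duplicate injections, a reference material in each batch, randomised order and all measurable amino acids.

Without a freezer, put each animal in its own vial with ten volumes of 95% ethanol, which has little effect on amino acid δ15N. Drying over plenty of silica gel is better if you also want δ13C, and suits leaves and guano too. Back home, remove guts or use leg muscle, freeze-dry and grind. Run bulk on everything, then send about ten samples as a pilot. Wear a fitted respirator around guano, and follow white-nose decontamination rules.

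The starting equation is TP = (Glu − Phe + 8.4)/7.6 + 1, using the δ15N of glutamic acid and phenylalanine. Check the 8.4 against Phe minus Glu in your least decayed leaves. Guano already carries an insect signal, and microbes count as a trophic step, so guano feeders can read 3 or more without being predators. Crickets may also feed outside, regardless of where you catch them.

Spiders appear to add only about 1.9‰ instead of 7.6‰, so that equation puts them about 0.75 too low. For the orb weavers only, count their own step separately with TP = 2 + (Glu − Phe + 8.4 − 1.9)/7.6. The 1.9 is less certain for web builders, so include spiders, their likely prey and predatory beetles in the pilot, and check that the corrected spiders sit about one level above their prey.

Report the raw values and propagate uncertainty in all three constants, allowing a standard deviation of about 1.4‰ for the spider term. With five animals per group, differences of half a trophic level should be defensible, but 0.2 probably won't be.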